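How dead is something that we have disabled? One chloride channel mutant supposedly has its slow gate stuck open, leaving only the fast gate to measure. In fact the slow gate keeps closing, and its closures pass for fast ones, so the fast gate seems less often open than it is.

Or take yeast carrying a growth-blocking enzyme behind a sugar-controlled switch. They can grow poorly even on the repressing sugar, probably because a few enzyme molecules escape repression and each modifies many targets. Both labels promise a zero that the system doesn't deliver.

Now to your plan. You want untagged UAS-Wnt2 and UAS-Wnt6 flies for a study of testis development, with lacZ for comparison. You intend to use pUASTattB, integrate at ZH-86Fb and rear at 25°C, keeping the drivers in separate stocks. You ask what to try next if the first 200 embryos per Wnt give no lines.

You too are trusting an off state, and whatever escapes it will count if little is needed. Your hsp70 promoter is the gate that still moves, and your Wnts are as unforgiving as that enzyme. You could lose the founders and blame your needles.

These two Wnts, along with untagged Wg, Wnt4 and Wnt10, can kill without Gal4, probably from basal transcription. Other labs have made functional Wg lines this way, so look for yourself: do larvae or pupae die while the lacZ animals thrive? The yeast might suggest reducing the dose, but thinner DNA and colder vials may fail here, as may more injections. A backbone with a gypsy insulator at each end of the cassette can yield lines, though how it helps is unsettled. I would put all three inserts into it now, and enlarge the batches only once survival matches lacZ.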